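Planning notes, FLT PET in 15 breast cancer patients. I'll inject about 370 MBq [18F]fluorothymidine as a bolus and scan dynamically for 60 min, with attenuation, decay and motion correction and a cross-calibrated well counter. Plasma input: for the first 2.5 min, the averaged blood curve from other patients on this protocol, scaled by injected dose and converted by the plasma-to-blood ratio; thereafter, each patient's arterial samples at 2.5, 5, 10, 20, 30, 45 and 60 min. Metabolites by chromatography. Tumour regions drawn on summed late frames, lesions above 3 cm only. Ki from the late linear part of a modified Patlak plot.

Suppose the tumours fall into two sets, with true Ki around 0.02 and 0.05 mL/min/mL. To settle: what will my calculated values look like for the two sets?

The Patlak slope depends on late tumour activity, late plasma activity and the running integral of plasma parent tracer. The borrowed first 2.5 min could miss an individual's peak, but the peak's shape doesn't enter the late fit. Only its area does.

As a rough estimate, that interval supplies a fifth to a third of the integral over the fitted period. If dose scaling gets its area wrong by 20%, the integral is off by about 4 to 7%, and Ki shifts by a similar few percent in the opposite direction. The error will go up in some patients and down in others, with no reason to follow tumour type. The rest of the input is individually measured and corrected for metabolites, and lesions above 3 cm limit partial volume loss. A shift of this size is small beside a 2.5-fold difference.

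My calculated values should cluster near 0.02 and 0.05 mL/min/mL, with modest scatter, and the two sets should be clearly separated at a ratio of about 2.5.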